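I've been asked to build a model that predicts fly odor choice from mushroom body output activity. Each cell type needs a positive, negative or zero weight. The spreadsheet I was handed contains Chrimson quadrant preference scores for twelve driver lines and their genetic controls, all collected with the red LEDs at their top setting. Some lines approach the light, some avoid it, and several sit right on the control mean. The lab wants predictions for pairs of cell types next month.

I should get preference scores at lower intensities before fixing any weights. Activation effects can vanish or reverse as brightness rises, so these zeros and signs could mislead every pairwise prediction, however precise they look.

I'll request 1, 5, 20 and 100 percent for each line, with measured irradiance and genetic controls at every level. I'll calculate line minus control with corrected intervals and test genotype by dose. I don't know how common reversals are. Any that replicate will get dose-dependent weights, and untested lines stay provisional.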